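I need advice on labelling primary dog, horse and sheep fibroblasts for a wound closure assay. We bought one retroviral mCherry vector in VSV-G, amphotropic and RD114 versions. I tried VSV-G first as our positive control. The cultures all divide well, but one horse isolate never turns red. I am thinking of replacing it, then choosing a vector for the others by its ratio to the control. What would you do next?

Keep the horse isolate and try both other versions on every culture. VSV-G may simply enter those cells poorly, while another coat could label them well, although that is not guaranteed. Include dose-matched envelope-free controls. Repeatable red signal above those controls with either coat shows that the shared vector works once inside. If all three fail, the cause remains open.

Choose by each version's own background-corrected labelling at unsaturated doses, benchmarked on one susceptible line. A ratio to VSV-G would flatter the alternatives wherever the control struggles to enter.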